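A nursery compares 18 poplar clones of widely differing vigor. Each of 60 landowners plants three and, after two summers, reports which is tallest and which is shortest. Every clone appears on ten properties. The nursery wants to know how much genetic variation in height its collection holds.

The standard calculation has two stages. Estimate clone means with a Thurstonian ranking model whose residual variance is one. Then fit random clone effects to those means by restricted maximum likelihood, weighting each by the inverse of its quasi-variance, a measure of its uncertainty.

Accepted uncritically, this can understate the variation. Clones that nearly always win or lose have enormous variances, so the strongest evidence of spread receives almost no weight. The danger arises with limited replication once the genetic standard deviation is around twice the residual one. Below that ratio, about 30 plantings per clone are generally enough. Above it, over 100 may be required.

Plot the quasi-variances against the means and look for soaring ends. Since the thresholds are rough, also simulate rankings from this layout, including spreads larger than the estimate, and see whether both stages recover them. If they fall short, add plantings or publish only the order. Discarding the extreme clones would narrow the spread too.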